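In immature soybean cotyledon RNA-Seq aligned to Wm82.a2, dozens of ribosomal DNA (rDNA) segments annotated as ordinary genes can enter a differential expression list, almost all in one direction. With multimapping reads allowed, they survive significance, fold-change, abundance and splice-variant filters, and can make up a quarter to a third of the models lower in a transgenic line than in its controls. Reading every hit as a regulated mRNA then inflates that total and distorts functional percentages.

A likely explanation is that one difference in rRNA content between groups gets counted across many models. That difference could come from RNA extraction or from a real change in rRNA production or processing. Counting rDNA models separately is right either way.

Identify them by searching your hits against known nuclear and organellar rRNA sequences, and inspect borderline matches. Keep ribosomal protein genes in their own category, because they produce real mRNAs and can move opposite to the rDNA models.

The pattern is not established for other lines, tissues or annotations, or for counting only uniquely mapped reads, but the search is cheap, so run it there too. If nothing matches, interpret the list as usual. The usual workflow is also right when you only ask whether a specific non-rRNA transcript, such as a selectable marker, is present.

If you find matches, calculate each library's rRNA fraction as rRNA-matching reads divided by total reads, counting each read once. Plot it by group and extraction batch, and inspect any odd sample. A pattern that follows batches within a group points to handling. One that follows the biological group needs an independent assay before you call it artifact or biology. For that, extract fresh RNA from the groups side by side, without poly(A) selection or rRNA depletion. If fractions are uneven, the first thing to try is removing rDNA models before normalizing and testing again. This takes them off the list, though a benefit for other genes is not established.

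Before you explain an imbalance between directions or calculate functional percentages, identify the rDNA models, count them separately, and report the higher and lower totals with and without them.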